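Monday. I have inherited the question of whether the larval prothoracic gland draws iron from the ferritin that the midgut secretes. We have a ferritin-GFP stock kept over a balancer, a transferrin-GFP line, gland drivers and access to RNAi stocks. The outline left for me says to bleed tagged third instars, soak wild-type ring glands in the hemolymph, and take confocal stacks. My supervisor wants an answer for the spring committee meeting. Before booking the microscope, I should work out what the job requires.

What would a dark gland tell me? Label per iron atom is tags per carrier divided by iron atoms per carrier. For fly transferrin, that is about one. Our ferritin homozygotes die, so the cages are mixed, probably with a few tags around as many as 4,500 atoms. The same iron supply could look a thousand times dimmer. GFP might also block receptor binding, which no antibody would fix. Neither effect is proven, but I couldn't interpret a blank image.

I need to detect the iron arriving, and wild-type glands have no shortage to correct.

1. I will knock down AGBE in the gland. These recipients are functionally iron-starved but traffic normally, and their heme precursors glow red under UV until usable iron comes in.
2. I will bleed donors raised on iron-supplemented food and on chelator food.
3. Brain-ring gland complexes go into Schneider's medium with each hemolymph for 24–48 hours. My controls will set the final duration, short of day four, when morphology changes.
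4. I will compare red fluorescence and Alas transcript with medium alone. Both must fall, and qPCR should catch partial recovery. Co-cultured fat body, which supplies transferrin, is my positive control.
5. I must also try ferric ammonium citrate and hemolymph from transferrin-1 knockdown donors, checking that those donors' fat bodies no longer rescue.
6. Evi5-deficient glands, with their faulty trafficking, should stay starved in culture.

I can point to ferritin if rescue needs iron-fed donors, persists without transferrin, and isn't matched by free iron.

Then I will inject iron-starved second instars with loaded horse spleen ferritin, iron-free ferritin, heat-denatured loaded ferritin, free iron or buffer. Intact loaded protein should shorten their developmental delay most.

For the committee, I must call this indirect. It won't prove endocytosis or uptake by healthy glands, another carrier could contribute, and injections could work through other tissues.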